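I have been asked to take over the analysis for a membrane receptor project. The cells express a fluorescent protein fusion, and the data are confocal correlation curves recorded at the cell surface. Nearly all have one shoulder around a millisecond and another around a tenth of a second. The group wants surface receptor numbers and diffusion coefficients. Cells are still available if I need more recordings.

My first thought is blinking for the early shoulder, since a receptor cannot cross the spot that quickly within the plasma membrane. But what else is illuminated? The membrane is 10 nm thick and the focus about 2 µm deep. Receptor on intracellular membranes will contribute even if every tag remains attached. If I call its motion blinking, both my dark fraction and my surface count will be too high.

So I need two diffusing populations:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

I'll fix the focal aspect ratio s by calibration and start the photophysical time τT at 5–10 µs, keeping it far below τfast. Each D follows from w₀²/(4τD), with w₀ the lateral focal radius. The fast amplitude f is a molecular fraction only if both populations are equally bright.

This assignment has been established for few receptors, so before fitting everything I'll double the pinhole diameter on several cells. A longer τfast supports diffusion. An unchanged one sends me back to photophysics.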